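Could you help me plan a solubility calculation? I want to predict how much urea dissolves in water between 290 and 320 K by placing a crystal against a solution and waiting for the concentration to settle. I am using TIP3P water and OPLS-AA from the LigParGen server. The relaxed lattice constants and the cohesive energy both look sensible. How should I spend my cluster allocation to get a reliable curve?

Spend the first part finding out whether you have a crystal to dissolve. The server computes its own charges, so tabulated OPLS-AA's reputation does not transfer to your files. For urea, expect the lattice to give way to a dense, immobile, disordered solid at room temperature. Any concentration plateau would then describe the wrong phase. Relaxation only finds a nearby minimum, and amorphous urea can have a convincing cohesive energy, so neither check protects you.

1. Build a second topology from the OPLS-AA tables and compare the oxygen, nitrogen and hydrogen charges. Stronger charges are the suspected culprit, although their effect has not been isolated.
2. Give both models at least 10 ns at 300 K and ambient pressure, using five cells per side and separate scaling of each axis. Watch whether the packing persists. This step matters most.
3. Repeat warmer and from another polymorph to reveal trapping.
4. In TIP3P throughout, check density, radial distribution functions and diffusion from dilute to supersaturated concentrations. Overly dense, sluggish solutions suggest overbinding.

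Start the solubility runs only with a model that passes both the crystal and solution checks.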